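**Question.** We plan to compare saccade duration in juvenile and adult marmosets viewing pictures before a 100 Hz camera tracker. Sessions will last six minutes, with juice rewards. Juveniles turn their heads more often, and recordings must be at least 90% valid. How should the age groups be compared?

**Model answer.** The groups may be observed with unequal completeness. When an estimate depends on how much was captured, unequal capture can pass for biology. In calcium imaging, for example, activity seems to propagate more weakly when fewer neurons are recorded.

Head turns may cost juveniles more samples, and gaps probably clip or split saccades lasting only a few frames. Juvenile saccades could thus look falsely brief, although in marmosets this is only a suspicion.

Passing the cutoff does not make recordings comparable. Calculate each animal's percentage of invalid samples, plot duration against it, and confirm that the groups overlap. Report the age effect with and without that percentage as a continuous covariate, even if youth causes the loss. A difference that disappears on adjustment cannot be separated from tracking quality.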